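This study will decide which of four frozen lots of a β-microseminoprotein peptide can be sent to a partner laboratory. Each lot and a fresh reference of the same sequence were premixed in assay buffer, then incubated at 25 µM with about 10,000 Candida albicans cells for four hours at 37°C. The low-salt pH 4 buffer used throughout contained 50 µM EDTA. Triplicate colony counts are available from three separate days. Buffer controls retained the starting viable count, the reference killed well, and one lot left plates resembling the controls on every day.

The natural first move is to compare each lot's colonies with the buffer control and judge the result against the fresh reference. That is the analysis we will use.

This comparison misleads when stored peptide carries bound calcium into an assay with nothing to remove it, so that usable material appears inactive. Here, every lot was premixed in buffer supplying two moles of EDTA per mole of peptide. Trace calcium has therefore already been dealt with, and the controls contain the same chelator without loss of viability. No additional rescue experiment is needed.

The analysis will proceed as follows.

1. We will convert plate counts to viable cells per tube using the dilution and plated volume. Plates will be excluded only for recorded technical faults, such as contamination.
2. We will average the triplicates within each day and treat the three days as the independent repeats.
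3. For each lot and the reference, we will calculate percent killing as 100 × (1 − mean treated count / mean buffer count), always using the same day's control.
4. We will fix the pass mark from the fresh reference and its day-to-day variation before scoring the stored lots. A threshold borrowed from another fragment would be unsuitable because fragments differ in potency.
5. We will report all three daily values and their mean for every lot. Lots that pass consistently will be shipped, and those that straddle the mark will be assayed again.
6. Lots that fail on all three days will be rejected. If the calculation confirms that the weak lot matches the controls, it will be recorded as inactive and replaced.

The counts do not identify why a lot failed, so the report will not assign a chemical cause. The shipping note will give the full buffer recipe, because the activity values apply to those conditions.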